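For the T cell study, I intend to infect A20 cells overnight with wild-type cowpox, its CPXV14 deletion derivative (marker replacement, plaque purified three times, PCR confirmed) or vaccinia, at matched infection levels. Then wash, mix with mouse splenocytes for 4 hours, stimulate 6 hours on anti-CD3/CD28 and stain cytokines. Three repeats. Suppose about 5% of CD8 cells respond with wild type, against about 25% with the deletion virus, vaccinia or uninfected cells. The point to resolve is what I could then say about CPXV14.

I begin with the virus, since making a knockout could introduce a second change. To mislead me, that change would have to remove essentially all of a fivefold suppression by itself. Cowpox is a DNA virus with a proofreading polymerase, the replacement is targeted, and three plaque purifications with PCR confirmation make residual wild type unlikely. A chance mutation in just the relevant gene, or an effect on a neighbour, is possible but much less likely than the intended deletion being responsible. A revertant or complementation would close that gap.

Next I follow the infected A20 cells. Washing removes free virus and whatever was secreted overnight, but the cells keep making viral proteins throughout the ten hours with splenocytes. Could they simply infect or damage the T cells? The deletion virus is present at matched infection levels and leaves the response at the uninfected value, as does vaccinia, so general infection toxicity is a poor explanation. Cowpox's downregulation of MHC class I should also matter little, because anti-CD3 bypasses antigen presentation.

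Finally, the signal passes from the stimulating antibodies through the T cell to stained cytokine. Assuming the usual intracellular stain, a secreted cytokine decoy would not readily hide it. CPXV14 could, however, act anywhere upstream, on the T cell, on an accessory cell or on the stimulating antibodies themselves. That leaves the gene assignment intact but limits claims about mechanism. Stimulating with peptide on uninfected presenting cells would show whether the effect extends to antigen recognition.

I would say that CPXV14 is required for cowpox-infected A20 cells to suppress CD8 cytokine responses to anti-CD3/CD28, and that its deletion removes essentially all of the roughly 80% inhibition in this assay. I would not yet say that it is sufficient alone, binds T cells directly or suppresses antiviral T cells in an animal.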